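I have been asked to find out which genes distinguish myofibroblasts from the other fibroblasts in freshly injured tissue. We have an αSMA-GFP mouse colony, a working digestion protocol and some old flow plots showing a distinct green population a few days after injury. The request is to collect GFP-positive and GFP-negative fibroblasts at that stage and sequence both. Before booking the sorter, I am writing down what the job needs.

My comparison depends on dark cells lacking αSMA, but the marker is just switching on, and GFP can trail the protein by days. In a four-day infarct, I should expect roughly four in five αSMA-positive cells to be dark, even though most green cells are genuine. Those missed cells would dilute my differences, and no GFP gate could remove them. The evidence is limited to one line in heart, so I need my own pilot.

I will co-stain GFP and intracellular αSMA on the exact harvest day, excluding immune, endothelial and mural cells. Identically processed injured nontransgenic, uninjured and fluorescence-minus-one controls will set thresholds.

I need the fraction of αSMA-positive cells that are green (s), of green cells that are αSMA-positive (v), and of fibroblasts that are αSMA-positive (p). Negative-gate contamination is then p(1 − s)/(1 − ps/v).

My working targets are s and v above 90% and contamination below 10%. If I miss them, I will sort fixed cells on αSMA antibody under RNA-preserving conditions, or validate a later day. Either way, I will check both fractions for αSMA and Acta2 RNA before sequencing.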